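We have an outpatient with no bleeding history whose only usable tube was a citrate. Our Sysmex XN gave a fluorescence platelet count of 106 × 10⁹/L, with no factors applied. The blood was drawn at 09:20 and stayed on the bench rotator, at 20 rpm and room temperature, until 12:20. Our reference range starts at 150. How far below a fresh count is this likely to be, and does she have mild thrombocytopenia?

Most people would first correct for dilution and then allow 10–20% for citrate. That gives about 130–146 and seems to confirm a low count. However, such an allowance suits a tube left standing. Rotating it for three hours promotes clumping and roughly doubles the loss, to around 30%. The fluorescence channel does not retrieve those platelets.

I would proceed this way:

1. Account for the liquid anticoagulant: 106 × 1.1 is about 117.
2. Divide by the fraction expected to remain: 117 / 0.70 is about 167 × 10⁹/L. Her count is probably normal, and may be higher still, because even fresh citrate can read about a tenth below EDTA.
3. Issue 117 as the dilution-corrected measurement, adding the handling details and a clearly labeled approximate estimate. The loss differs widely among patients.
4. Redraw and analyze promptly before anyone diagnoses thrombocytopenia. Use EDTA unless her platelets clump in it.

Do not let a negative smear overrule this plan, since a criterion of five platelets per clump misses smaller aggregates. In future, count citrate tubes on arrival and keep them off the rotator.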